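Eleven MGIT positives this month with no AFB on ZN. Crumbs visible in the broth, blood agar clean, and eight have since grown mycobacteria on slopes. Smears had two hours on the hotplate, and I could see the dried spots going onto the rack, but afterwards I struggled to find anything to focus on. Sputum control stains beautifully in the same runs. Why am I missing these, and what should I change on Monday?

Your smears are most likely washing off during staining, so add UV-C after heat fixation. Supplemented MGIT broth already contains albumin, which holds poorly after heat alone but sticks well after UV, probably by cross-linking. Sputum brings its own protein and mucus, so your control checks the stain but not retention. Spots that vanish fit this well, and more hotplate time won't help.

On Monday I'd do the following:

1. Sample the crumbs, since missing the clumps is the next likeliest cause. Let them settle and pipette from the bottom. If scanty, spin an aliquot at 3,000 g for 15 minutes in sealed buckets and use the deposit.
2. Spread one drop thinly over a 1 cm circle, as thick spots flake off. Use poly-L-lysine or charged slides if available, and mark the area underneath.
3. Air dry completely in the cabinet, then fix for your usual two hours, checking that the hotplate surface really reaches 65 to 75°C.
4. Expose the slides, uncovered and smear side up, to the closed cabinet's germicidal lamp for at least four hours, or a UV-C crosslinker for 10 minutes at about 3.5 mW/cm². Fixing doesn't reliably kill TB, so keep your usual containment and treat the rinsings as infectious.
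5. When staining, rinse gently, running water from the end of the slide, and drain without blotting. Expect a darker red background.
6. Include a control made from a known positive MGIT, plus uninoculated supplemented broth as a negative.

To confirm the cause, stain duplicates from one proven positive tube, shielding one from the UV with dark paper. If only the exposed smear stays hazy and keeps its bacilli, that settles it. Lamps vary and UV can weaken acid-fastness, so use the shortest exposure that works. If material stays put but the rods are pale or blue, also try gentler decolourisation, since rapid growers can be weakly acid-fast. If it still lifts, try longer exposure, a small drop of sterile serum, or a cytospin onto coated slides with a sealed rotor.

Re-smear the three unconfirmed tubes and keep their slopes going before calling them false positives. Reincubate any future smear-negative positives and repeat the smear within three days. Where there are crumbs, go straight to MPT64 or PCR so that TB isn't left waiting on a slope, remembering that a negative MPT64 doesn't exclude mycobacteria.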